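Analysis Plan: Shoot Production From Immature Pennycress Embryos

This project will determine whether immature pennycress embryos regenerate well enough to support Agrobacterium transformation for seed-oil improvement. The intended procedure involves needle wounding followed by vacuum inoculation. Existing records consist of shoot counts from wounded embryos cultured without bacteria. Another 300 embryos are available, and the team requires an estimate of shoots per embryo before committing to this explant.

The primary estimate will come from wounded, inoculated embryos grown without selection. Existing counts will not be treated as an upper limit. In the related crop camelina, limited evidence suggests that inoculation can more than double shoot formation in pricked embryos while leaving intact ones unaffected. Pennycress could instead lose shoots, so neither a multiplier nor a damage discount will be assumed.

Embryos will be randomized among five arms, each containing three dishes of 20: untreated (U), inoculated (I), wounded (W), wounded and inoculated (WI), and wounded and mock-inoculated (WM). All arms will share the same regeneration media and Timentin concentration.

The outcome will be adventitious shoots per starting embryo, with the dish as the experimental unit. A two-factor model of the first four arms will estimate the interaction, (WI − W) − (I − U). A positive value means inoculation is more favorable after wounding. The contrast WI − WM will isolate the bacterial contribution from media and handling.

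Acceptance of the explant will rest on the WI mean and its confidence interval. Transformation frequency will be assessed separately.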